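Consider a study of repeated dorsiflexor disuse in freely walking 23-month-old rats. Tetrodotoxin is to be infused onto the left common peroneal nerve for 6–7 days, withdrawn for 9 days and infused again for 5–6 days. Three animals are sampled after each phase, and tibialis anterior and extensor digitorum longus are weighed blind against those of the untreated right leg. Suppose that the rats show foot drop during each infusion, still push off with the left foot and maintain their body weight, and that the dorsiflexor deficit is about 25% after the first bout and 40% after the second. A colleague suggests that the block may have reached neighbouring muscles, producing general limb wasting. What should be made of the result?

Your readout is the mass of the left dorsiflexors relative to the right, so it responds to anything that shrinks the left muscles or enlarges the right ones. Your colleague's suggestion is physically possible, because tetrodotoxin could track back to the sciatic nerve or reach its tibial branch. But a block extensive enough to waste the limb would paralyse the calf and abolish push-off. Your rats have foot drop with push-off preserved, which is what a selective common peroneal block should produce. Their steady body weight also argues against illness or underfeeding, which would in any case affect both legs and largely cancel in the ratio.

Slight spread or reduced loading from the altered gait could still cost the calf a little mass. However, if dorsiflexor silencing were doing nothing, those mild effects would have to remove 25–40% of these muscles within days in a limb that still walks, which is implausible. The peroneal muscles share the blocked nerve and should shrink too, so that would not indicate spread.

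The right leg might also grow from extra use. To explain the deficits alone, its dorsiflexors would have to enlarge by about 33% and 67%, far beyond what a limp would plausibly produce in old rats.

I would read the result as real, local disuse atrophy of the dorsiflexors, with a larger cumulative deficit after the second bout. General limb wasting is not supported, and weighing soleus and gastrocnemius at collection would document that cheaply. Before saying that the second bout itself caused more loss, compare the 40% with your nine-day recovery group, since any deficit remaining then is carried into the final figure.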